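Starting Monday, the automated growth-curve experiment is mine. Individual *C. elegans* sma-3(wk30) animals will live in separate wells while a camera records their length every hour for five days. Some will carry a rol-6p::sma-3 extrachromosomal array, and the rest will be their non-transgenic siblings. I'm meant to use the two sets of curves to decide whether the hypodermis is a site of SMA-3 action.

Hourly pictures won't protect me from a misleading driver. These arrays can leave mutants short even though the same construct improves rescue in company with pharyngeal ones, so identical curves wouldn't rule the tissue out. My first wells should go to elt-3p::gfp::sma-3, with native-promoter controls. Since findings aren't uniform across labs, I'll image several rol-6 lines in the same run and retain them if they rescue. Should they fail, the next run will compare the myo-2 and marg-1 sma-3 constructs against that pair plus rol-6. I'm reserving those wells now.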